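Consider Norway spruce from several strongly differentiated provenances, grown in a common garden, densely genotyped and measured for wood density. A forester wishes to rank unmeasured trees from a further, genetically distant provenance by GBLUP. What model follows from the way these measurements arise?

Design-adjusted density is a mean plus summed allele effects plus noise: y = μ + g + e. Provenances differ genetically through allele frequencies, so g, modelled with relationships across all trees, already accommodates ancestry. This suggests fixing only μ.

In switchgrass, adding a population factor typically costs about 0.05 in accuracy within unseen populations, and principal components occasionally cost 0.4. Random cross-validation misses this. The mechanism is unproven, spruce may differ, and labs' results vary. Therefore withhold each provenance, compare the three models' accuracy within it, and keep μ alone unless an alternative wins consistently.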